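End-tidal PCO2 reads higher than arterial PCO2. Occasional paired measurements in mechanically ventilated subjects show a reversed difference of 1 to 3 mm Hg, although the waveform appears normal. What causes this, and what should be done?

An occasional reversal of 1 to 3 mm Hg with a normal waveform is usually harmless and needs no change in ventilation. The usual gap is only 2 to 5 mm Hg, and less in healthy lungs, while each instrument can be off by about 2. Ordinary measurement scatter will therefore reverse some pairs, especially if the readings were not simultaneous.

The reversal can also be real. Alveolar PCO2 rises throughout expiration, so end-tidal gas samples near the peak, whereas arterial blood averages the whole cycle. With little alveolar dead space, that peak can exceed arterial. Large, slow breaths, high CO2 production and small resting lung volumes favour this, as in pregnancy, infancy and sometimes obesity. The first full exhalation after a long inspiratory hold or recruitment manoeuvre can also slightly exceed arterial, even when the usual gap is wide, probably because alveolar gas mixes and approaches venous PCO2.

If reversals cluster, look for a bias. Blood gases are measured at 37 °C, so the uncorrected result understates a febrile subject's PCO2 by about 2 mm Hg per degree. Air bubbles, excess liquid heparin and residual flush also lower it. The capnograph can read high through calibration drift or incorrect compensation for nitrous oxide or water vapour.

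To separate these, repeat the pair after ten minutes of unchanged ventilation, with no recent holds or suction. Clear the line, draw into a dry heparin syringe over several breaths, expel any air and analyse promptly. Compare the temperature-corrected result with the average end-tidal value over those same breaths. If the reversal disappears, it was scatter, timing or technique. If it persists across subjects on one monitor, check that monitor against certified gas and review the blood analyser's quality control. If it follows one subject and shrinks with smaller, faster breaths, it is physiological.

Keep the negative values in any dataset, since deleting them biases the mean gap. Investigate further if reversals repeatedly exceed about 5 mm Hg, and use the arterial value whenever precise control matters.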